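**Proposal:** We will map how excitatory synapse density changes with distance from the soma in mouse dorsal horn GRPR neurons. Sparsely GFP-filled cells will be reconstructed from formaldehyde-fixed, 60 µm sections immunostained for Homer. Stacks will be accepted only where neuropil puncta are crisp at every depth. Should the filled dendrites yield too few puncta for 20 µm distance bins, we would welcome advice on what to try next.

**Review:** Low counts usually prompt worries about overfixation or penetration, but your acceptance rule already excludes a general staining failure.

That rule does, however, judge the marker on cells other than those you will measure. Sensitivity can vary with the identity of the neuron, and a poorly labelled minority is easily lost in a well-labelled field.

Here the neuropil would pass inspection while GRPR dendrites were undercounted. Widening the bins or adding cells would smooth the map without restoring the missing synapses, and innervated stretches might be described as bare.

You should expect this difficulty, because Homer immunoreactivity is very low at many excitatory synapses on these neurons. Its cause hasn't been identified, and measuring Homer1 mRNA would falsely reassure you, as the level is not reduced.

The thing to try is a genetic synaptic label, and I would make it the primary method. Deliver AAV9-hSyn-flex-PSD95-tagRFP alongside AAV8-CAG-flex-GFP. About 5 × 10⁹ and 2.6 × 10⁸ genome copies per 300 nl are workable, although reconstruction will need sparser labelling. Allow roughly 18 days, and trace only cells that express both, on which most spines should contain a red punctum. The tag may alter synapses and isn't proven to reveal them all, so confirm that puncta face glutamatergic boutons and compare spine density with fill-only tissue. Then build the distance profiles from the tagRFP puncta.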